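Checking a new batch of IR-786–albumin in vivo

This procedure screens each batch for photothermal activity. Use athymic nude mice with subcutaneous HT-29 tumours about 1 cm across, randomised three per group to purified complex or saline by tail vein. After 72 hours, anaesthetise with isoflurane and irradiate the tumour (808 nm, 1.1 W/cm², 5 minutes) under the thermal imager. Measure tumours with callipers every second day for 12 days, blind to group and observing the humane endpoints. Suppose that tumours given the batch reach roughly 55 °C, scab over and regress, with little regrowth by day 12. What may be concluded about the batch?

The batch is photothermally active in vivo and passes the screen. Three days after injection, enough absorber is present in the tumour to ablate it under these conditions.

Could the laser have done this alone? Haemoglobin and water absorb weakly at 808 nm, and neither nude mouse skin nor HT-29 tumours contain much melanin. As a rough estimate, 1.1 W/cm² for 5 minutes warms such tissue by several degrees, to around 40 °C or a little above, which is harmless over so short a time. Reaching 55 °C takes a rise of about 20 °C and therefore much stronger absorption. The saline mice receive the same irradiation, so their thermal traces show the background directly, and their tumours should keep growing.

At 55 °C, proteins denature and cells die within seconds to minutes, which explains both the scab and the regression. Three mice per group are enough to screen for an effect this large. Record the peak temperatures and 12-day growth curves for both groups, and accept the batch.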